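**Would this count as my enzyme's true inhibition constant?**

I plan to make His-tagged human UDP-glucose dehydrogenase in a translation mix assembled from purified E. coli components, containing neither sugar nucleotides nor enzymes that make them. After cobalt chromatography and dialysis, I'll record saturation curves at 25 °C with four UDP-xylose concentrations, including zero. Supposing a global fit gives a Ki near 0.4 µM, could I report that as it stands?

**Best answer**

Yes, given where your protein comes from. You're comparing an addition with no addition, which misleads whenever the starting material already holds something equivalent. Wheat lacking a zinc storage transporter, for instance, sets no grain with or without extra zinc, because compost alone supplies a sterilising dose.

That trap needs a source. Living E. coli provides one: it makes the inhibitor UDP-4-keto-xylose, which stays on this enzyme through dialysis, causes a lag and inflates apparent Km values. Such preparations need an on-column borate wash.

Your mix neither contains nor makes that compound, so your zero really is uninhibited. Purify as planned, take steady-state rates before 10% of the substrate is used, let the Hill coefficient vary between curves, and report the fitted Ki.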